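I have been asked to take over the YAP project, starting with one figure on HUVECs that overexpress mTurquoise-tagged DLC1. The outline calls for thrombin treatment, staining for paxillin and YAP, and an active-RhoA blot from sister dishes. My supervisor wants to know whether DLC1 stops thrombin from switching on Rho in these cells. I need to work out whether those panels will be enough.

All three panels could point me the wrong way. With DLC1 overexpressed in HUVECs, thrombin still enlarges adhesions, drives YAP into the nucleus and activates RhoA in a whole-culture pull-down. Yet Rho activation at the basal membrane is blocked, and nothing in the outline would show that.

So the central panel has to be live TIRF of dT-2xrGBD in turquoise-positive cells. I want weak sensor expression, with control and GAP-dead R677E cells beside the wild type. Each movie gets 3 minutes before thrombin and 12 after, at six frames a minute. I will follow the cell outline, use each cell's own baseline as its denominator and plot the 2-minute values. Vehicle and inert membrane marker runs go into the same sessions.

It is tempting to write that DLC1 acts only locally. That is probably right, but I would first need to rule out dim neighbours as the source of the blot signal and see other membranes respond by confocal. For this figure, I will lead with the movies and claim only inhibition at the basal membrane.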